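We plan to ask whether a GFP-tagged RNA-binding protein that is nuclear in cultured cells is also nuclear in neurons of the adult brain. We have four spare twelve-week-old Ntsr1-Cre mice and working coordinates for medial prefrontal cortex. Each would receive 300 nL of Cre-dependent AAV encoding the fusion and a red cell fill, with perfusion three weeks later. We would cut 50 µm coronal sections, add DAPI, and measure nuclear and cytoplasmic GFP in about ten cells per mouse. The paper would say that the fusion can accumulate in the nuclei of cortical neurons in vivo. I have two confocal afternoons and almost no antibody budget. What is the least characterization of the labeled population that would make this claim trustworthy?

The claim needs the cells to be cortical, to be neurons, and to concentrate GFP in their nuclei, so I am looking for anything that could undermine one of those.

My first worry is the driver. Ntsr1-Cre marks layer 6 corticothalamic neurons in sensory cortex, and I would not assume identical specificity or density in medial prefrontal cortex. But your sentence names no subtype, so layer markers and tracing would add nothing. Even Cre-independent leak into other cortical neurons would leave it true. Labeling might be sparse, but you need only about ten cells per mouse.

Could the cells be glia, or lie outside cortex? The red fill should answer the first, since a pyramidal soma with a long, tapering, spiny dendrite identifies a neuron without NeuN. DAPI and the white matter boundary answer the second.

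Could the nuclear signal mislead? Cytoplasm above or below a nucleus can look nuclear in a projection, but neuronal nuclei are large enough for a single confocal plane to resolve. Cleaved GFP could enter the nucleus, though it should spread much as an untargeted soluble fill does, so it would not readily explain strong enrichment over red. Overexpression or the tag might alter localization, but you claim only that the fusion can accumulate there, leaving the endogenous protein aside.

I would go ahead as planned, with no antibodies. The sufficient characterization is one low-magnification red and DAPI image per mouse placing the cells in cortex, plus visible neuronal morphology for each scored cell. Choose cells in the red channel before viewing GFP, and compare green and red nuclear-to-cytoplasmic ratios in the same unsaturated plane through the middle of the nucleus.

I expect nuclear enrichment, with moderate confidence because neurons may handle this protein differently. If it appears across the four mice, I am very confident that describing the cells as morphologically identified neurons in medial prefrontal cortex will support your sentence.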